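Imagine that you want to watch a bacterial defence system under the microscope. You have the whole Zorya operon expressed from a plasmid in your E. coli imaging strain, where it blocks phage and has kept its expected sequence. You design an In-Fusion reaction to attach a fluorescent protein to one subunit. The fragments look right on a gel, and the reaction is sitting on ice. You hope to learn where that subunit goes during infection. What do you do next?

Most of you would reach for the most competent cloning cells in the freezer. Use the imaging strain instead, and transform it directly.

Remember that a transformation is also a selection. If a working defence system harms the recipient, the cells that form colonies may be those with a broken copy. Your fusion might still glow, and you would spend weeks filming a system that cannot defend anything. Moving that plasmid into a better host will not repair it.

We have only narrow evidence for this behaviour, and harm to the host remains a likely explanation rather than a tested one. You can check your own system by assembling the untagged operon in several strains and seeing which yield intact, active clones.

Once you have colonies, sequence several plasmids all the way round, store a correct clone in the imaging strain and confirm protection by plaque assay. If you keep finding a different disabling mutation in each clone, question the host before you blame the tag or pick another plate of colonies.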